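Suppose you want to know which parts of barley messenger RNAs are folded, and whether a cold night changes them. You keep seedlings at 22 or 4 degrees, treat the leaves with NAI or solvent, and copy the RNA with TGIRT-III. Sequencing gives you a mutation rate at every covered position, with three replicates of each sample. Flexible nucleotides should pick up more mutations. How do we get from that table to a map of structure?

You might put all four bases on one scale and call the quiet positions paired. You might even trust adenine most, since it responds so well in other SHAPE protocols. But with NAI and TGIRT-III, your working expectation should be that adenine comes last. An open, adenine-rich loop can then pass for a stem.

We don't know why. Adenine may be modified less, or the enzyme may seldom turn its adducts into mutations. Mutation rates can't tell us which. The evidence is also confined to one protocol, so leave the other bases unranked and measure the gap yourself.

Start with positions that have at least 1,000 reads in both treated and solvent libraries, and subtract the solvent rate from the treated rate. That is your increase.

Next, before any normalization, draw cumulative distributions of treated and solvent rates for each base at each temperature. Divide the mean increase at adenine by the mean increase at the other bases, and see whether your replicates agree.

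Now comes the decisive step. Go to ribosomal RNA, whose structure we know, and compare bases that are unpaired and accessible. If adenine is quiet even there, you should suspect the assay.

Then ask whether unpaired adenines still score above paired ones. If so, consider giving each base its own normalization. If not, fold without adenine constraints, because scaling up noise only gives you louder noise. These are untested precautions, and they earn their place only by bringing you closer to the known structure.

Finally, draw conclusions about regions. Compare 50-nucleotide windows, or take log2 of cold over warm reactivity at matched positions and smooth over 10 nucleotides. Remember that an adenine-rich window stays biased after averaging, so whenever you compare one region with another, do it again without the adenines.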